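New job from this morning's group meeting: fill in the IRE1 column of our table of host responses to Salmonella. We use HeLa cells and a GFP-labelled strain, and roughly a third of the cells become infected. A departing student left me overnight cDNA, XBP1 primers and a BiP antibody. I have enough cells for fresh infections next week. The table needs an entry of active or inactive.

The natural first move is to run XBP1 PCR on that cDNA. But what would I learn? A flat result could reflect loss of RTCB, the ligase that finishes splicing, while IRE1 still signals to JNK. A positive could come from bystanders. BiP rises late and isn't specific.

What I really need is early protein. I'll harvest at 1, 4, 8 and 22 hours into phosphatase inhibitors, saving RNA too. My key number is phospho-Ser724/total IRE1 in infected wells, divided by that ratio in same-hour mock. Knockdown will verify the band, and replicate scatter will set the cutoff.

Alongside, I'll measure RTCB, splicing and phospho/total JNK. Two independent siRNAs will tell me whether JNK depends on IRE1, with 0.5 µM KIRA6 versus 25 µM 4µ8C as supporting evidence. If readouts disagree, I can sort on GFP.

That column must become two. Reproducibly raised phosphorylation earns "active" even when the splicing entry says "unchanged". Not every lab sees this split, so I'll test it in our stock, and I won't blame RTCB outright without a rescue.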